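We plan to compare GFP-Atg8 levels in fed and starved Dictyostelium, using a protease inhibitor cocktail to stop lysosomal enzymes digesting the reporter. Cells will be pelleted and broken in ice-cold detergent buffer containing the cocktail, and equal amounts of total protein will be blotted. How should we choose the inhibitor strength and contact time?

Best answer: Starved cells contain less protein, but your equal loading already deals with that.

Combining a lysosomal inhibitor with this reporter does bring another problem to mind. A blocker can disturb a second process that contributes to the signal, so that its effect is misassigned. In puncta assays, prolonged concanamycin changes counts even in cells incapable of autophagy, probably in this way, and exposure has to be capped accordingly.

That requires working cells with time to respond. Yours first meet the cocktail as they dissolve, so there is no cellular response to limit.

Follow the ordinary lysis procedure. Add fresh cocktail at the supplier's recommended strength, keep everything cold, and leave the inhibitors present throughout extraction. Then heat the samples promptly in SDS sample buffer and run your blot.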